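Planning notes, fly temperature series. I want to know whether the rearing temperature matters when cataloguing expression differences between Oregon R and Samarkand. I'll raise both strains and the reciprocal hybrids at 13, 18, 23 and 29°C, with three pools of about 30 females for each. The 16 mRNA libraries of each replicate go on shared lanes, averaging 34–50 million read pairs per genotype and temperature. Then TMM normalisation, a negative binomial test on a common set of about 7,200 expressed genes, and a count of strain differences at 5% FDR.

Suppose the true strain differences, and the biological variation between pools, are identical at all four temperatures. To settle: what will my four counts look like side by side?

A misleading outcome would be four very different counts despite identical biology and clean quality checks. Since a count of significant genes reflects power as well as effect size, the step to suspect is one that changes power between temperatures. TMM corrects library scale and composition, but it cannot equalise the information in libraries of unequal depth.

The size of that problem can be estimated. Even if 34–50 million pairs is the total across three pools, each library has about 11–17 million, giving a typical expressed gene several hundred counts or more. The squared coefficient of variation is approximately the reciprocal of the count plus the biological dispersion. For a gene with 400 counts at the lowest depth and 590 at the highest, and an illustrative biological variation of 10%, this falls from 0.0125 to 0.0117. The standard error changes by only about 3%. Weakly expressed genes gain more, but the common expressed set limits their influence. Severalfold differences in the tally would require much shallower or more unequal sequencing, and shared lanes keep lane effects from tracking temperature.

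Another route is chance at the threshold. With three pools, dispersion estimates are imperfect and borderline genes cross the cutoff unpredictably, an effect that the FDR procedure somewhat amplifies. This matters greatly if only a handful of genes are detectable, but much less for the hundreds likely between two distinct strains. It changes the membership of the lists more than their length.

The four counts should therefore be similar, differing by perhaps 10–20% as a rough estimate, with at most a slight advantage for the deeper temperatures and with incompletely overlapping lists. A severalfold spread would argue against the supposition of identical differences and variation. A strain-by-temperature interaction test, alongside the dispersions at each temperature, would then show which had changed.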